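# Choosing a BSA level for transglucanase assays on cellulose

## What goes wrong with routine BSA?

With the horsetail transglucanase EfHTG, used as Pichia culture filtrate, activity on filter paper is much lower in the routine 0.1% bovine serum albumin (BSA) than at percent levels. Activity on soluble xyloglucan or mixed-linkage glucan changes little. A cellulose-to-soluble activity ratio therefore depends on BSA, and a low ratio can be mistaken for donor preference.

Contact with cellulose reduces how much active enzyme can be washed back out, and BSA limits this loss: above 2%, expect over twice the recovery obtained without BSA. Sticking to fibres may be what limits activity, but this hasn't been shown. The enzyme might instead be inactivated there, so low recovery does not prove that it stays bound.

## How should I set up the assay?

Raise BSA into the percent range for both cellulose and soluble donors, and report the concentration with every ratio. A working level is 3% (w/v), though it is not an established optimum.

Use 20 µl containing enzyme, BSA, 0.1 M sodium succinate (pH 5.5) and 0.4–1.0 kBq of tritiated xyloglucan oligosaccharide acceptor. Apply it to 20 mg of paper, or include 0.5% soluble donor, and incubate for 24 hours at 20 °C. Keep the cellulose form fixed, because in 0.1% BSA untreated paper gives about a tenth of the activity of paper pretreated with 6 M NaOH.

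Test suspected activators on top of high BSA to help separate their action from a general protein effect. High BSA does not remove every limit, and methanol-boiled horsetail extracts can still double or triple activity on untreated paper.

## How far does this apply?

The effect is known for this one enzyme in vitro, on untreated and alkali-treated paper. It isn't established for other transglucanases, purified enzyme or whole cell walls. Cellulose's share of total activity can be lower in isolated cell walls than on pure donors, so a boosted ratio need not be more biological. For EfHTG with only soluble donors, 0.1% is fine.

## Does my preparation need more BSA?

Assay one batch in triplicate at 0.1% and 3% BSA on cellulose and a soluble donor, subtracting heat-inactivated blanks. If only cellulose activity rises, titrate and try the lowest near-maximal concentration. If both rise, titrate both and see whether the ratio shifts. If cellulose activity doesn't rise, keep 0.1% and examine cellulose accessibility. If you cannot check, use 3% throughout.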